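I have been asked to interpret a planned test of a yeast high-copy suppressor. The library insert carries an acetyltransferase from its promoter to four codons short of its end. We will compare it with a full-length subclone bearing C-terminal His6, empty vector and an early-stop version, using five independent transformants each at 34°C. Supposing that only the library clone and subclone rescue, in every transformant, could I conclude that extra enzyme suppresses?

A lucky mutation in one colony would be the obvious objection, but five agreeing transformants would answer it. I am less comfortable that neither successful construct would make the natural protein. Anything joined to a protein can obstruct a partner or attract a new one. I remember a mutant yeast cell-cycle protein that reportedly aggravates mitotic defects with a tag and eases them without it, for unknown reasons.

Here His6 is one addition, and whatever the ribosome reads beyond the insert is another. The early stop would show that the protein is needed, but it removes enzyme and tail together. So I might announce dosage suppression when the normal enzyme gives no rescue at all. How often this happens isn't known.

The point to hold on to is that a junction can create a suppressor and a tag can recreate it. I could claim only that these particular constructs suffice. To go further, I will sequence both junctions, translate to the first stop, and clone the full-length, untagged gene with native promoter and 3′ UTR into the same vector. Everything goes on the same plates. Comparable rescue would support dosage. Otherwise, I will rebuild the exact library variant, test it, and report the allele that works.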